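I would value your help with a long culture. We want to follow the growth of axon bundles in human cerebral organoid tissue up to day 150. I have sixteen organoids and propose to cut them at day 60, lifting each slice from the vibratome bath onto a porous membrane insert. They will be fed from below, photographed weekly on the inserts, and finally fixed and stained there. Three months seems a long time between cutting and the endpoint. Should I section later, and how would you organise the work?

Keep day 60. The schedule to avoid is one in which slices float for days or weeks and are then expected to attach to coated glass, which they fail to do. Your slices go directly from the bath to the membrane and stay on it. They attach while fresh and never spend days floating, so the long interval before your endpoint raises no such problem.

Cutting early also helps you. Whole organoids often have a necrotic core once they pass about 100 days, whereas thin tissue gets better access to oxygen and nutrients. Waiting would give up that benefit and shorten the period you can observe.

I would organise it as follows.

1. Prepare the inserts and equilibrate the medium before sectioning, so that every slice has somewhere to go.
2. At day 60, embed and cut the organoids with your usual sterile vibratome procedure, keeping the thickness the same throughout.
3. Move each slice onto its membrane during that session. Lay it flat and draw off excess liquid so that it settles.
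4. Add medium beneath the insert, keeping the tissue moist without submerging it. Record which organoid supplied each slice.
5. Culture in a humidified incubator and change the medium from below on your normal schedule. Check at the first feeds that the slices are flat and healthy.
6. Photograph the same regions each week with the same settings, leaving the tissue in place.
7. At day 150, fix and stain the slices on their membranes. Summarise bundle growth by organoid, since slices from one organoid are not independent samples.

You do not need an extra pilot for storage time, because there is no storage step. Book the vibratome for day 60 and proceed with your plan.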